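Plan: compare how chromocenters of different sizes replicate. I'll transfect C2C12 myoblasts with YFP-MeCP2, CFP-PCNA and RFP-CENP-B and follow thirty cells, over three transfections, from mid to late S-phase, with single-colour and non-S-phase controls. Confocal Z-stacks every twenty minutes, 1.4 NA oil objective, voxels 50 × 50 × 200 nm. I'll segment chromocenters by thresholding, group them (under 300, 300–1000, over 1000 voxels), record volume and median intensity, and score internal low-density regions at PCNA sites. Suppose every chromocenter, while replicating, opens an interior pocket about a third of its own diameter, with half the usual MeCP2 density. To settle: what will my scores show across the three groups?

The size classes first need converting into physical dimensions. Each voxel is 0.0005 µm³, so 300 voxels corresponds to a sphere about 0.66 µm across and 1,000 voxels to one about 1 µm across. The pockets would therefore be under 0.22 µm in the small group, 0.22–0.33 µm in the middle group and over 0.33 µm in the large group.

The main risk is optical blur. Despite the fine voxels, this objective resolves roughly 0.2–0.25 µm laterally and 0.6 µm axially, so bright MeCP2 around a pocket fills it in, especially from above and below. As rough estimates, the true 50% deficit becomes about 5% or less in small chromocenters and 5–15% in medium ones. It reaches about 25% in a chromocenter 1.5 µm across and 35% at 2 µm. In small objects, blur also makes the centre the brightest point, so a slight loss merely flattens the peak. Live-cell noise and ordinary chromatin texture will hide much of what remains.

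Volume and median intensity will not rescue the comparison. The pocket occupies only one twenty-seventh of the volume, so it barely moves the median. Blur also lowers the apparent intensity of small objects and makes their volumes sensitive to the threshold. The planned controls address bleed-through and background texture, but cannot restore lost contrast.

The scores will therefore show almost no pockets below 300 voxels, few or ambiguous ones at 300–1,000, and clear ones mainly among the biggest members of the top group. PCNA will appear to overlap intact small chromocenters while occupying cavities in large ones, suggesting different replication mechanisms even though all behave identically. Before interpreting that trend, simulated pockets should be blurred with the measured point spread function, given realistic noise and scored in the same way. Comparisons should be limited to sizes where detection is reliable, with smaller chromocenters examined by 3D-SIM or 3D-STED, in fixed cells if necessary.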